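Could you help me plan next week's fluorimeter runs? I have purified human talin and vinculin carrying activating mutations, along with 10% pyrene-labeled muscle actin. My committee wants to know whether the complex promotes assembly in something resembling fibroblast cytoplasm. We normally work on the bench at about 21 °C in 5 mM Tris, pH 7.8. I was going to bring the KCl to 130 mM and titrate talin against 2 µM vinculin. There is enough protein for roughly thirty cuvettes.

A quick run in that buffer could tell your committee that a working complex is inactive. Added salt screens electrostatic binding and can erase nucleation at room temperature and pH 7.8. Warmer, neutral conditions favor assembly and allow strong stimulation in 100 mM KCl. Your most important change is therefore to set salt, temperature and pH as a group.

First, prepare 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, buffered to pH 7.0 at 37 °C. The ionic strength, ½Σcz² over concentrations c and charges z, comes to about 110 mM. Tris loses around 0.03 pH units per degree of warming, so titrate it warm or switch to MOPS. Prewarm the mix and put a probe in the cuvette.

Next, try 1.5–2.5 µM actin by itself, using less if the lag is too brief to resolve. Then run actin alone, talin, vinculin and your low micromolar titration. Express each maximum slope relative to actin alone under those same conditions.

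Reserve several cuvettes for 25 mM KCl, pH 7.8 and 20 °C. This tests whether the complex is active, which filament seeds cannot do. If neither condition works, examine the purification and the constructs. Talin must be freed from autoinhibition, beyond merely exposing its vinculin-binding sites, and vinculin must have both head-tail contacts disrupted.

If the main run works, increase KCl toward 150 mM while holding 37 °C and pH 7.0. You will have to find that limit yourself, as it is not established.

Finally, confirm nucleation with TIRF filament counts. Assess capping, which can tolerate more salt, by elongation from about 100 pM spectrin-actin seeds. Include profilin before extrapolating to fibroblasts, because it strongly suppresses this nucleation, and state that your conclusions concern activated mutants.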